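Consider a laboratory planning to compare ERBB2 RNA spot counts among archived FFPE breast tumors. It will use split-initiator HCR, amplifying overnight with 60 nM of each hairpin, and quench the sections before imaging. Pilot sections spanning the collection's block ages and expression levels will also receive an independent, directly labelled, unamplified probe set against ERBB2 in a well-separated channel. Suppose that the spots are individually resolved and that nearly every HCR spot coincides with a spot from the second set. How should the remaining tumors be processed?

The usual approach is to amplify overnight at 60 nM and count the spots, and its weakness in FFPE tissue is that some of those spots can be nonspecific. Where that possibility remains, one compares 6 and 60 nM on adjacent positive sections, with and without probes, and adopts the lower concentration if it retains true spots with little background.

Here, the second probe set has already answered the question. It finds the RNA independently and uses no hairpins. A spot made by a stuck hairpin, a spontaneous polymer or a misplaced HCR probe would have no reason to share a position with it. Since nearly every HCR spot has a partner, across the range of blocks to be used, false amplification is not materially raising the counts. Dilution would have almost nothing to remove.

The ordinary procedure therefore applies.

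1. Measure out 2 µL of each 3 µM hairpin stock for every slide, keeping the hairpins apart.
2. Hold them at 95 °C for 90 seconds, and allow 30 minutes of cooling at room temperature, protected from light.
3. While they cool, cover the probed, washed tissue with amplification buffer for 30 minutes.
4. Bring the hairpins together in 100 µL of amplification buffer per slide. Apply beneath a coverslip and incubate in darkness at room temperature for 12 to 16 hours.
5. Remove unbound hairpins with washes of 5, 15, 15 and 5 minutes in 5× SSC containing 0.1% Tween 20.
6. Quench, image and count with the settings used for the pilot.

Each batch should carry its routine controls: a section without probes for probe-independent signal, and one without hairpins for autofluorescence. Results are best expressed as spots per cell, since showing that spots are real does not show that every molecule was found.

The laboratory should process the remaining tumors at 60 nM overnight, as planned.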